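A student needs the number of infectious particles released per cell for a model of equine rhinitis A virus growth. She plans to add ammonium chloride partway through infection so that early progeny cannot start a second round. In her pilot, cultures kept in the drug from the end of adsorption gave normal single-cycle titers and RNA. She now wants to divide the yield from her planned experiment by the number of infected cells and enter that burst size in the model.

**1. Does the pilot show that her burst size will be valid?**

No. It tested prolonged exposure, whereas her plan introduces the drug in mid-infection. A dose that permits normal yield when present from the start can sharply lower titer, RNA and capsids when newly applied during the exponential phase. She could therefore build a severely depressed burst size into every prediction. The effect has been little studied and its cause is unsettled, so she must look for it in her own cells.

**2. Which experiment should precede the estimate?**

She should compare start times. After charting a synchronized single cycle, she treats separate cultures immediately after adsorption, before the exponential increase, midway through it, at its end and at the plateau, including her intended time. Additions must be close, as sensitivity may fade within a sixth of the cycle. Infecting nearly all cells keeps second rounds from inflating the controls. She matches medium changes, uses one harvest time and computes log10(treated/control) for titer and RNA. A titer value of −1 would mean a tenfold underestimate of burst size. Samples collected at dosing separate arrested accumulation from destruction. Cold binding, followed by brief warming with drug and washout, tests entry independently.

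**3. If a window appears, what may she put in the model?**

She should take burst size from untreated, synchronously infected cultures. Adding an acid-dependent step to the model requires more evidence. She needs to reproduce the window with bafilomycin and measure vesicle pH under sustained and sudden exposure, where recovery only in the former would suggest compensation. To identify the step, she examines empty and full particles on gradients, maturation cleavage on gels and double-stranded RNA staining. She also needs a protein synthesis measurement and a replication inhibitor control, because reduced translation can mimic an assembly defect, and defective assembly may reduce RNA.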